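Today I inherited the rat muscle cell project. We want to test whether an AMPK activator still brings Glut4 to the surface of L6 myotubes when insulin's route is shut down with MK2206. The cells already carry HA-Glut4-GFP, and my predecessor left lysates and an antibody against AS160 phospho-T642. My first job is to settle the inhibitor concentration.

What do I actually need stopped? It is Glut4 movement, so that is what I should titrate. Using the lysates would be quicker, but in mouse adipocytes MK2206 can stop translocation entirely with plenty of phospho-T642 left. If muscle behaves similarly, erasing the band means overdosing, and off-target effects could spoil the AMPK experiment.

I'll try vehicle and 0.01–10 µM in half-logs, with and without insulin, and read surface HA/GFP on unpermeabilized myotubes. Dividing the insulin-induced rise at each dose by the rise in vehicle gives the surviving response. I'll take the lowest dose leaving no more than 10%, whatever the band looks like.

Next I need Akt2-W80A, which resists MK2206, at near-endogenous expression. It should change nothing alone and bring back the normal insulin response at my dose. Otherwise I can't attribute the block to Akt.

I can't simply borrow the adipocyte figure of about 1 µM. Reports are mixed and these are different cells, so my own curve and rescue must decide. I'll be wary above 1 µM, where the mutant's resistance isn't established.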